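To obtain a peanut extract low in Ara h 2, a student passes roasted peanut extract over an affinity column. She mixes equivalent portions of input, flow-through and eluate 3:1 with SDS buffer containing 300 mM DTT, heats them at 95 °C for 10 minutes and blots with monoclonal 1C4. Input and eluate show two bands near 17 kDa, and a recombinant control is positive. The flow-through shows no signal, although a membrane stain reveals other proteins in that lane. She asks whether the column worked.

**1. When can 1C4 overlook Ara h 2 that is present, and does that apply here?**

It can overlook the natural protein from roasted peanuts when the sample has not been reduced. A recombinant control remains visible under those conditions and gives false reassurance. Here, however, every fraction was heated with DTT at 300 mM × 1/4 = 75 mM, so the samples were reduced. The input bands also show directly that the antibody recognizes her natural protein as prepared. She can interpret the blot in the ordinary way.

**2. How should she work from these lanes to a conclusion?**

First, she checks the input. Its doublet lies within the 16–18 kDa range expected for the two isoforms, so the starting extract contained the target. Second, she confirms that the lanes represent equivalent portions, so dilution does not explain the loss. Third, she inspects the membrane stain, which shows that the flow-through was loaded and transferred. Fourth, she looks for the missing protein and finds it in the eluate, where captured material should be. Finally, she concludes that the column bound Ara h 2 and lowered its level in the flow-through below the blot's detection limit. She does not need another sample buffer or a serum blot to reach that conclusion.

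**3. What should she report, and what can she do next?**

She should report that Ara h 2 was detected in the input and eluate but not in the flow-through, giving the antibody, loading and sample treatment. She can then proceed with the flow-through as her depleted extract. As with any Western blot, an empty lane does not prove complete removal. If she needs an approximate upper limit on what remains, she can run serial dilutions of the input, prepared identically, and find the most dilute one that still gives bands.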